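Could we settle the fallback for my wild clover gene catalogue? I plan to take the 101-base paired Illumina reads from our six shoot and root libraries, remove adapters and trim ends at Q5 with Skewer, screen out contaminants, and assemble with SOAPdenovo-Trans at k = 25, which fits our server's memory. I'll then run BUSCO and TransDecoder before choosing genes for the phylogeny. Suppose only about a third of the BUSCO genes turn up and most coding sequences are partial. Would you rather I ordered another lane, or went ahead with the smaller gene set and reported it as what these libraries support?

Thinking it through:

Both options assume that a poor catalogue would reflect what the libraries contain. Shoots and roots together should express most conserved BUSCO genes, so recovering only a third from six libraries would be surprising unless they were very shallow. The genes could instead be disappearing during processing.

Trimming at Q5 is gentle and should leave most reads nearly whole. Contaminant screening could remove some plant sequence, but is unlikely to erase two thirds of conserved genes. BUSCO and TransDecoder see only the contigs, so their agreement would not independently show that the reads were inadequate.

Assembly is the more vulnerable step. Many wild clovers are outcrossing and highly heterozygous, and some are polyploid. Pooled libraries then bring alleles, duplicated genes and splice variants into one graph, where shared 25-base words join them and differences create branches. SOAPdenovo-Trans is economical with memory, but at a single k it can break such regions into short contigs, discard pieces or leave gaps in scaffolds. Well-covered genes can thus yield partial coding sequences or fall below BUSCO's thresholds. Another lane would feed the same branches while demanding more memory. Accepting the smaller set could favour genes with little variation, which is unhelpful for a phylogeny, and would blame the libraries for a software limit.

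Assembly loss is the likelier explanation, though that remains uncertain without read counts and ploidy. The fallback should be to reassemble the existing reads with Trinity or rnaSPAdes, using read normalisation or a borrowed larger machine, and compare BUSCO recovery. For genes still missing, a translated search of the reads against their Medicago counterparts will show whether coverage exists. Another lane is worth ordering only if those reads prove scarce, and the reduced set should not be reported as the libraries' limit before then.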